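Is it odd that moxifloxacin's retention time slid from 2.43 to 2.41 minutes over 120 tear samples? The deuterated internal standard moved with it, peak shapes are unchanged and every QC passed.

No, that's normal. A shift of 0.02 minutes is just over a second, or less than 1%, and is easily explained by small changes in column temperature, mobile phase composition or column conditioning over 120 injections. With the internal standard tracking it, unchanged peak shapes and passing QCs, you can go ahead and report the batch.

Run the next one as usual, setting the retention window from that day's system suitability injections. It would only deserve attention if the drift kept growing across batches or came with rising backpressure or broader peaks, in which case fresh mobile phase and a new guard column are the first things to try.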